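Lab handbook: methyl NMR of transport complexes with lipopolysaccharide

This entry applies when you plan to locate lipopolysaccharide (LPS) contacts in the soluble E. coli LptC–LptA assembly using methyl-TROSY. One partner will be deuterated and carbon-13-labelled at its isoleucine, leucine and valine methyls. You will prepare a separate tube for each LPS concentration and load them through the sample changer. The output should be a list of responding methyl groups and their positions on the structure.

The unspecified word in this design is "LPS", which could mean smooth material with O-antigen or rough material without it. Choose smooth. It produces small, mappable shifts in this complex, while rough LPS can give no sign of binding even with detergent. This is a working starting point, with superiority under matched conditions unproven, so confirm the response with your own probes.

1. Obtain laboratory-purified smooth O157:H7 LPS. Success with this material does not guarantee success with other serotypes or commercial lots.
2. Use 50 mM sodium phosphate, 150 mM NaCl, pH 8, at one temperature within 25–45 °C. Match the solvent in all tubes, because small mismatches can mimic binding shifts.
3. Run a tube with buffer in place of LPS, then one at 0.1 mg/mL. Equal protein concentrations make their intensities comparable.
4. Pause the queue before each higher dose and divide every methyl intensity by its LPS-free value. Some proteins that bind sugars or membranes lose signals over entire domains at a few tenths of a mg/mL. If yours does, report the domain only, as weaker doses may still yield no shifts.
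5. With intensities preserved, run 0.25, 0.5 and 0.8 mg/mL. This complex also tolerates about 2 mg/mL. Expect no saturation and fit no Kd, since total aggregated LPS is not free ligand.
6. Plot changes exceeding two standard deviations on the structure, calculating the cutoff from your methyl data. Changes may be only hundredths of a ppm, so clusters count for more than lone peaks.
7. Compare with the labelled partner alone, because some interface shifts appear only in the assembly.
8. To use rough LPS, run both forms in one detergent-free buffer. This identifies a usable preparation without explaining the difference. Retain rough if it gives clustered, dose-dependent shifts at full intensity, and change assay if neither responds. If smooth alone succeeds, leave lipid A versus sugar contact unassigned and map with smooth.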